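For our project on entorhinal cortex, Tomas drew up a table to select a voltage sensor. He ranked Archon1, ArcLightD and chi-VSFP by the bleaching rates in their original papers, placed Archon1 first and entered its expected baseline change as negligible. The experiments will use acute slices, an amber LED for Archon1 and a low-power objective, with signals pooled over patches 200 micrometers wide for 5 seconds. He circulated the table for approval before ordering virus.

The detail that matters is the LED shining on a broad patch of tissue. Tomas's Archon1 figure describes single cells driven hard by a red laser. His light will excite the protein weakly, while his patches will collect fluorescence from everything in them. Background fading might then dominate, though that explanation is unproven.

His ranking could therefore be backwards. The entry for Archon1 should read "possibly dimmest, with several percent lost in a few seconds." ArcLightD may lose around half as much, and chi-VSFP less again. These are provisional expectations from sparse data, and expression levels could change the order.

Before approving the order, we should request pilot recordings of each candidate, lasting 5 seconds at the intended illumination with no stimulus. He should tabulate initial brightness, absolute decline and 100 × (F_start − F_end) / F_start from unfiltered data. Slices without any sensor will reveal the background's share.

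Evoked amplitude needs its own column. Archon1 might still win on signal size, provided that subtracting a matched stimulus-free trace reliably flattens other stimulus-free sweeps.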